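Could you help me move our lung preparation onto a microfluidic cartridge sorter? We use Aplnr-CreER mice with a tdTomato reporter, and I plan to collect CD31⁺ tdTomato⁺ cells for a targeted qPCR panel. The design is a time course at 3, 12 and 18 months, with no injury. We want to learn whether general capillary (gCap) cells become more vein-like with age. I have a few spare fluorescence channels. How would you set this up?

Use those channels to separate capillary cells from the other endothelium your driver labels. In tissue, around one labeled cell in twenty-five sits in a vein or artery, sometimes a large one. Tiny vessels may escape that count, and the proportion after sorting is unmeasured. Any instrument will collect these cells through your gate, so recovering more venules from old lungs could mimic the change you are seeking.

1. Define a parent population of live, single CD45⁻ EpCAM⁻ Ter119⁻ CD31⁺ tdTomato⁺ cells. Regard it as enriched for gCap cells.
2. Remove cells staining for CD157, the product of the venous gene Bst1. ACKR1 and P-selectin would mostly target unlabeled venous cells, while CAR4 would remove aerocytes, which are barely labeled anyway.
3. Keep Kit-high cells to reduce arteriolar and leftover venular carryover. Kit may vary gradually along vessels, and both added stains still need validation.
4. Place the boundaries using fluorescence-minus-one controls, then collect pilot samples of the parent, the CD157⁻ Kit-high cells and the discarded fractions.
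5. Beginning with young mice, assay venous Slc6a2, Amigo2 and Bst1, arterial Gja5, and capillary Aplnr and Kit. Judge success by loss of Slc6a2, Amigo2 and Gja5, since you did not sort on them. Tighten until they stop dropping or you run short of cells. Rerunning sorted cells only verifies the gates, and Gpihbp1 and Npr3 cannot certify purity because labeled venules express both.
6. Repeat the check in older animals. By 18 months, gCap cells themselves can raise Slc6a2 and Vwf, so examine several other venous markers and locate the expression in age-matched sections.
7. If possible, count remaining contaminants in a single-cell pilot. Should separation fail, answer your question by single-cell sequencing, selecting gCap cells computationally.

If you later add an injury arm, validate again, because activated gCap cells can keep the reporter while dropping out of the Kit-high gate.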